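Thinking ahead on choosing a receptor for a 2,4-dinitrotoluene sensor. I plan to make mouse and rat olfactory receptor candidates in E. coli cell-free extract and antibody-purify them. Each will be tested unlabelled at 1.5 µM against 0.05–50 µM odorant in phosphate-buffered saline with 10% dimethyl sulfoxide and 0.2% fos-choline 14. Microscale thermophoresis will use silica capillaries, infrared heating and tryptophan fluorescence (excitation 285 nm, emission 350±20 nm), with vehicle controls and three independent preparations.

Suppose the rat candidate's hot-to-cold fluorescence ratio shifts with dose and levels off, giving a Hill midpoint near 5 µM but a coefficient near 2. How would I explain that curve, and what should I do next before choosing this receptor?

I'd first consider whether dinitrotoluene adds its own light to the tryptophan channel. Nitroaromatics like this are essentially nonfluorescent, and a background would keep growing with dose, so that is unlikely. It does absorb at 285 nm, but 50 µM across a capillary removes roughly a percent or two at most, and constant attenuation cancels in your ratio.

The slope needs more care. Ligand depletion steepens curves, but 1.5 µM receptor with a 5 µM midpoint would raise a single-site coefficient only to about 1.1. Reaching 2 would take multiple interacting sites, ligand-linked oligomerisation, loss of odorant at low doses, or simply a loosely constrained fit, which is common with few points across the transition.

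I'd read the curve as probable binding with an apparent midpoint near 5 µM, without claiming cooperativity. Detergent partitioning also means that this needn't be the aqueous dissociation constant. Next, add points between 1 and 15 µM, compare the fit with a single-site model allowing for depletion, and repeat at a lower receptor concentration while checking raw traces for aggregation. Run denatured and unrelated receptors with dinitrotoluene, then test related compounds such as nitrotoluenes. If the response requires the folded rat receptor and is selective enough for your sensor, take it forward.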